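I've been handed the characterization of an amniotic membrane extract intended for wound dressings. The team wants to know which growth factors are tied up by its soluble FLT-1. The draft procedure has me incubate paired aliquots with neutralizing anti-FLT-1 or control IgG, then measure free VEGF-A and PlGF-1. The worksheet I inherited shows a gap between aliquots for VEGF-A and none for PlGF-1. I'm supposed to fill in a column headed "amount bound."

The usual move is to enter the difference between aliquots, but that assumes the antibody empties the receptor of both ligands. The difference really reflects the amount bound times the share released. Even with overlapping sites, PlGF-1 might stay attached while VEGF-A leaves, and I would record a false zero. Evidence for such selectivity is sparse, so I need to check these reagents myself.

I'll make the complexes first, using blocked, receptor-coated wells and each ligand at 2 ng/ml for two hours at room temperature. Then I'll allow six hours with buffer, isotype, or antibody at doses around our working concentration, keeping ligand present at the same level. After washing, I'll read retained ligand with biotinylated detection antibody and streptavidin-HRP, staying below saturation. The share released is 1 − (antibody signal / isotype signal), with blanks subtracted.

I also need ELISA standards that are unaffected by antibody and suppressed by excess receptor.

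If PlGF-1 won't budge, I'll enter "undetermined" and assay its complexes directly. Either way, I'll rename the column "released by antibody," since plate displacement won't establish the extract's pool size.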